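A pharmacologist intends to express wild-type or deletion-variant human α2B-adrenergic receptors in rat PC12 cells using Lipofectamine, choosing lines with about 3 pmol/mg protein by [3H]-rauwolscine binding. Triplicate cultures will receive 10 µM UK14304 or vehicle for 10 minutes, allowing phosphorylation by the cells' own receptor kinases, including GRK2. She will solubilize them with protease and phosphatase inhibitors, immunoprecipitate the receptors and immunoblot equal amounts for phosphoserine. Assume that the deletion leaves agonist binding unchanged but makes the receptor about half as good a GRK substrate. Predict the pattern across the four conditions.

We can start with what this kind of assay needs in its usual hosts, such as HEK293 or CHO cells: plenty of receptor, a kinase that recognizes its active state, and phosphates that survive extraction. Here we have 3 pmol/mg receptor, endogenous GRK2 and phosphatase inhibitors. The receptor's long third intracellular loop supplies serines, and any native α2 receptor in PC12 cells should be negligible beside the introduced one. So the method should transfer well.

Could expressing the variant change the cells' GRK2 supply? To mimic or cancel a twofold substrate difference, we would need roughly a twofold difference in available kinase between the lines. They share a parent, a transfection method and a receptor density, and ten minutes of agonist is too short to change kinase abundance much. Some clonal variation is possible, and a GRK2 blot of the lysates would show it, but we have no particular reason to expect that much.

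Could the poorer substrate catch up? If both receptors became fully phosphorylated, the difference would disappear. But we have abundant receptor, only native kinase levels and phosphatases working until lysis, so some compression is more plausible than equality. Because agonist binding is unchanged, 10 µM UK14304 should occupy both receptors equally and almost completely.

We therefore expect weak, similar phosphoserine signals in the two vehicle conditions, a strong increase in agonist-treated wild type, and a smaller increase in the agonist-treated variant. For equal amounts of precipitated receptor, the variant's rise above its own baseline should be roughly half the wild-type rise. Its total band may be somewhat more than half as intense, because both bands include basal phosphorylation.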